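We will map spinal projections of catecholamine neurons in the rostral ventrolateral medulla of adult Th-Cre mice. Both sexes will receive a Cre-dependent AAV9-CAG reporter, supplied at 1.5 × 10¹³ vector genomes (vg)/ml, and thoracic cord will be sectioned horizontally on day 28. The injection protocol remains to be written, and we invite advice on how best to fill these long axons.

This aim requires a long survival after dosing tissue that the animal cannot do without. In such designs it is tempting to choose the amount by the signal wanted and judge safety by recovery from surgery, which misses any injury that emerges slowly.

Here the distance to the cord argues for concentrated virus, while the target helps maintain blood pressure. AAV in the mouse ventrolateral medulla can cause abrupt toxicity after two to three weeks, for unknown reasons, so a generous dose could leave you without mice on day 28. The evidence is practical experience, and no threshold is established.

Please start from the regimen reported to avoid this in the adjacent nucleus ambiguus: a tenfold dilution, here to 1.5 × 10¹² vg/ml, with 50 nl at each of three sites on one side. That labels axons in cardiac ganglia, but its adequacy for your spinal projection needs testing. Include a 28-day pilot with daily records of weight, breathing and activity, and predefined humane endpoints. State that late decline will prompt a lower dose, and that faint axons will first be addressed by better immunostaining.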